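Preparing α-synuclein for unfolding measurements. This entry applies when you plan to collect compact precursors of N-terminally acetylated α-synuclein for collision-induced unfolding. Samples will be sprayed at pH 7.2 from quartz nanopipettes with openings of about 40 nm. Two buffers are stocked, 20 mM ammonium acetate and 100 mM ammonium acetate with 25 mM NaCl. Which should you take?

A quick run in the saltier buffer would wrongly suggest that this protein hardly forms compact ions.

1. Omit NaCl, because it expands the chain in solution and can almost eliminate compact ions. Sodium adducts do not set that direction.
2. Keep ammonium acetate at 20 mM, because mean cross section is about a tenth lower than at 100 mM.
3. Spray one higher-salt sample with identical settings to confirm the direction.
4. Check mobility, since some extended ions remain, and take an intense, compact, low-charge precursor from the 20 mM sample.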